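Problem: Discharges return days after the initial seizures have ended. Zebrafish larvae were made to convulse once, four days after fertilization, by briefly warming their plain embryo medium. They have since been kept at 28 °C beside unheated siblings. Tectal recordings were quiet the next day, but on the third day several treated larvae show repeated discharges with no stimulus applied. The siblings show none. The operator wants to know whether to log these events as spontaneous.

Log them as spontaneous once they pass the normal recording checks.

Late events are ambiguous when seizures were induced with a compound that may still be inside the animal. Injected kainic acid, for example, can linger in larval heads for days despite medium changes, and tissue levels are then needed at the time of recording. These larvae were provoked with heat alone. An animal this small follows the water temperature almost immediately, so the trigger ended days ago and there is no convulsant to assay.

Proceed with the usual analysis.

1. Confirm that both groups were recorded at their normal temperature, and exclude movement and electrode artifacts.
2. Score coded traces with the same event criteria throughout.
3. Compare event rates and 1–60 Hz power with those of the age-matched siblings.
4. Assess magnified tail videos separately, because twitching and discharges need not coincide.

If the finding holds across independent clutches, report spontaneous recurrent discharges three days after hyperthermia. Record at later ages before saying how long the condition lasts.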